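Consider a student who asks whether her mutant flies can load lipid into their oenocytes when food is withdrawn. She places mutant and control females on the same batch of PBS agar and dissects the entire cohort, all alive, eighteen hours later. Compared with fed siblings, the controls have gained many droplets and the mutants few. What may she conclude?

Starvation data reflect the medium as well as the missing calories. On PBS agar, flies can die while their reserves could still have sustained them. If our student were asking how long those reserves last, or following droplets for a week, she would want agar containing the holidic diet's salts, trace metals and buffer.

Now look at when she dissected. At eighteen hours, no fly had been lost. Early death has neither selected her sample nor closed her observation window, and she is not converting a survival time into anything. Oenocyte loading begins early, and her controls show that she has caught it.

So she keeps her medium and analyses the images in the ordinary way. She scores them blind, divides droplet area by oenocyte area, and averages within each fly. Then she compares the change from fed to fasted between genotypes, across independent vials. If the difference holds, she may conclude that the mutant accumulates less oenocyte lipid early in a fast.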